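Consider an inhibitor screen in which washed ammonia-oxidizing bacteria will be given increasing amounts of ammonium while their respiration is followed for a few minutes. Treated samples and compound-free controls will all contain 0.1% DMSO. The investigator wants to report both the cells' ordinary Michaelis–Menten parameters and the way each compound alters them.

Question 1. Would an excellent fit make the control curve a sound source of the ordinary parameters?

It would not. In Nitrosomonas europaea and Nitrosospira multiformis, this much DMSO takes about a third off both apparent Km and Vmax. The curve still fits, and Vmax/Km hardly moves. Whether other ammonia oxidizers respond this way is not established.

Question 2. How should the investigator find out whether the control is usable?

Because results are mixed across labs, a local comparison is needed. Set an acceptable bias, split independent cultures into portions with and without DMSO, and measure curves to saturation at equal pH and temperature. Check each parameter's change separately, requiring its whole confidence interval to fall within the acceptable range. A nonsignificant difference does not suffice.

Question 3. Which baseline serves which purpose?

Compounds are compared with the DMSO control, since otherwise the solvent's effect would be attributed to them and resemble uncompetitive inhibition. The ordinary parameters come from solvent-free curves unless both pass the comparison.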